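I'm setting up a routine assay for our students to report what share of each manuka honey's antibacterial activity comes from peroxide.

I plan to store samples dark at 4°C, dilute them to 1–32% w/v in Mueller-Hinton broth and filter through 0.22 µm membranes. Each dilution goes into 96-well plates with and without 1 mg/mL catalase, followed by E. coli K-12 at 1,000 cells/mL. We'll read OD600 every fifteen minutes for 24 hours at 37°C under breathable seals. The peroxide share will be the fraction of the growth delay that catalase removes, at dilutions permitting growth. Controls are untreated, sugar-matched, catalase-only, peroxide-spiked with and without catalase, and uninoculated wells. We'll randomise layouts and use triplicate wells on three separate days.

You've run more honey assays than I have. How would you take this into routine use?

Manuka's activity comes largely from methylglyoxal, so the question is whether adding catalase cleanly separates peroxide from everything else.

Catalase at 1 mg/mL could bind some methylglyoxal and so remove non-peroxide activity. However, it supplies roughly 1 mM of reactive residues, while Mueller-Hinton broth already contains many times that in amino acids and peptides, so I expect little extra scavenging. Methylglyoxal could also damage catalase, but the enzyme is in great excess. Cold, dark storage protects glucose oxidase, filtration should pass it, and your sugar controls cover osmotic effects.

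The calculation is the weaker step, because it assumes that the delays add together. With only about 200 cells in a typical well, growth becomes visible after the survivors have detoxified their surroundings and multiplied. E. coli needs glutathione to dispose of methylglyoxal, and peroxide strains the same thiol defences, so modest peroxide could greatly lengthen a delay caused mainly by methylglyoxal. Suppose, purely for illustration, that methylglyoxal alone costs three hours, peroxide alone one hour, and both together ten. Catalase would remove seven hours and you would report 70% peroxide, although removing methylglyoxal would credit that compound with 90%. Every control would pass, since none measures the two stresses against each other.

The fraction is also likely to change with dilution, because peroxide production does not scale with honey concentration as methylglyoxal does. Using whichever dilutions permit growth would therefore compare strong and weak honeys under different conditions.

I would keep the bench protocol and make two changes. First, have students report catalase-sensitive delay in hours, relative to sugar-matched wells and at stated, common concentrations, instead of a single peroxide share. Second, before routine use, run one grid of methylglyoxal against peroxide in sugar-matched broth, with and without catalase, and allow percentages only where the delays approximately add. This also checks whether catalase rescues methylglyoxal alone. I am fairly confident that a single share risks misleading, though unsure how strong the interaction will be.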